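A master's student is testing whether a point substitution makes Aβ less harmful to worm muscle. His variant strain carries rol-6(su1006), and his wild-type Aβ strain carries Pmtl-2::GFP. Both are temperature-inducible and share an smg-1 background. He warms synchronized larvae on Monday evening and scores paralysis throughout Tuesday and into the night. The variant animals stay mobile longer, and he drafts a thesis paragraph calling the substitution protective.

Question 1. What should he expect if the substitution does nothing?

He should still expect the variant strain to last longer. Rollers move abnormally, yet paralyze later than intestinal GFP strains with the same construct.

Question 2. Which comparison would test his claim?

He needs a wild-type Aβ Roller in the same background, assayed alongside the variant. The effect is the variant's time to 50% paralysis minus that reference's.

Question 3. Could he deduct a standard Roller delay instead?

No. The evidence covers few strains, and a gap measured in one pair may not transfer to another.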